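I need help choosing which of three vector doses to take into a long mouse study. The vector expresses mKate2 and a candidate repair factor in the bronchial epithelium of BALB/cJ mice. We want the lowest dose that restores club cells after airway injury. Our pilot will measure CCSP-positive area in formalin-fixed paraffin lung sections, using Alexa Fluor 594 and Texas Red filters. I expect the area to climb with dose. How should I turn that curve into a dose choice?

As designed, your curve could climb even if the factor repairs nothing. In these lungs mKate2 remains fluorescent through fixation and paraffin processing, and your filters collect it with the CCSP stain. Setting autofluorescence aside:

Red area = CCSP area + mKate2 area above threshold − area common to both.

A dose that lights up more cells lacking CCSP will earn more false credit, so you could select one that does not restore club cells. Raising the threshold will not resolve comparably bright signals. Masking the reporter would remove the very club cells that received the vector.

I would reach the decision this way.

1. Keep Texas Red for mKate2, and try Alexa Fluor 647 first for CCSP. Replace any slides already stained with 594 by cutting fresh sections.

2. Include injured mice without vector as your baseline and uninjured mice as your reference. Decide beforehand how close to the reference counts as restored.

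3. Prepare control sections with and without reporter, including the highest dose. Match their injury and processing, because damage can change autofluorescence. Perform the complete protocol, with any retrieval, but without antibodies.

4. Image the controls at the intended exposure and threshold, using the same display settings. Accept the channel when neither exceeds the threshold. Signal only in reporter tissue means mKate2 is reaching it, and signal in both means autofluorescence must be addressed. Alexa Fluor 488 is an alternative where green autofluorescence is low.

5. Lock the settings, and calculate CCSP area as a fraction of epithelial area for each mouse. Plot the group means and their uncertainty against dose.

6. Use the Texas Red images separately to see where the reporter is, remembering that faintly expressing cells may be missed.

Take forward the lowest dose that meets your restoration criterion on this separately measured CCSP curve.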